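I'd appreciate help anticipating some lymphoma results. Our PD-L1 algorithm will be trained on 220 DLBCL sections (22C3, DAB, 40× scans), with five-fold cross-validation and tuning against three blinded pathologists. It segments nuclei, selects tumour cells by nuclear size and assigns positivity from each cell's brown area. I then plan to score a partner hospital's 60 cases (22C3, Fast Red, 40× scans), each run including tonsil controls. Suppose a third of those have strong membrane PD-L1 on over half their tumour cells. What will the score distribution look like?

The scores will most likely pile up near zero, with many or all of the roughly 20 strongly positive cases scored far too low. You should not expect to recover the true pattern, in which a third of cases lie above 50%.

The reason is the change of chromogen. Your algorithm calls a cell positive from its brown area, and it learns what counts as brown from DAB. The partner hospital uses the same antibody, but Fast Red leaves a red to pink product. A membrane rich in PD-L1 will therefore be obvious to a pathologist while containing little that meets the algorithm's definition. Nuclear segmentation and size selection may still work reasonably well, so the software could return plausible cell counts and low percentages without any error message.

How complete the collapse is depends on how brown is measured. A narrow hue threshold will miss nearly everything. Colour deconvolution with haematoxylin and DAB vectors will assign some red signal to the DAB channel, so intensely stained cases could receive appreciable scores, but these would be uncalibrated and could not be trusted against your cut-offs.

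Cross-validation will not reveal this, because all five folds contain only DAB slides. The tonsil controls will look correct by eye, since the staining itself has worked. They will expose the problem only if you put them through the algorithm and check whether it detects the positive crypt epithelium.

The simplest remedy is to obtain unstained sections from the 60 cases and stain them with your own 22C3 DAB protocol. If that is impossible, separate the Fast Red signal with its own stain vector, retune the positivity threshold on separate Fast Red slides, and validate against blinded pathologists before scoring the partner's cohort.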